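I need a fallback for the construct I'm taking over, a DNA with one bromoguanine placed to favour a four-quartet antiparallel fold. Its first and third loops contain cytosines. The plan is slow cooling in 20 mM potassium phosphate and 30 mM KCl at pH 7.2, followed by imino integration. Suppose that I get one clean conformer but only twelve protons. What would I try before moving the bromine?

Too little potassium is the obvious thought, but this buffer has ample for folding. I'm less comfortable treating lost intensity as lost structure when there are basic sites close by. Protons hopping on and off such sites keep changing the local environment, and at an awkward rate this washes out the surrounding signals.

My first and third loops could meet over one face and form a C•C pair. Such a cap can make the entire adjacent quartet's iminos invisible at neutral pH, probably because protonated and neutral pairs interconvert. That rests on a single fold, but it means I might redesign a molecule that already works.

So I'd keep the same tube and lower its pH through 6.5, 5.8, 5.0 and 4.5, integrating each time at 25 °C. I wouldn't reanneal, which could change the conformer mixture, or trust cooling to still the loops. If the area climbs to sixteen while the aromatic fingerprint persists, I'll look for the fourth quartet's cyclic H1–H8 NOEs at that pH and, on finding them, leave the bromine where it is.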